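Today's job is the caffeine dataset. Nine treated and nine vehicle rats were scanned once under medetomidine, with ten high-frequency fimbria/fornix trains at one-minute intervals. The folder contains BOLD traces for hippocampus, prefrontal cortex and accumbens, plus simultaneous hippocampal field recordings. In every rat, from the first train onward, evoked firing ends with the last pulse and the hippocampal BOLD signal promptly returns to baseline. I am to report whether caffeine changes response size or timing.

With this kind of stimulation, I have to consider whether a group average would mix two states. That happens when the first train sets off afterdischarges in some sessions, often about half. Their first hippocampal response stays elevated and even their late responses differ, so they need to be classified before treatments are compared.

Here, though, firing stops with the stimulus and the first BOLD response is brief in every rat. All eighteen sessions are in the same state, and neither group can hold an excess of afterdischarge sessions. Dividing them at an arbitrary recovery time would only cost precision. The ordinary group comparison is right.

1. I'll run the usual checks on motion, electrode placement and region alignment with the treatment codes covered.
2. I'll convert every response to 100 × (signal / baseline − 1), taking the 12 seconds before its train as baseline.
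3. I'll plot amplitude across trains to see that it has settled by the fifth, as I expect at this spacing. Then I'll average trains five to ten, giving one number for each rat in each region. Trains are repeated measurements, so my sample size remains nine per group.
4. I'll summarize the first response separately, since it need not match the settled ones.
5. I'll compare all caffeine rats with all vehicle rats using Welch's t-test, after looking at the distributions, and apply a Holm correction across the three regions.
6. I'll do the same for time to peak, because caffeine could shift a response without changing its height.
7. I'll show the individual animals alongside each group difference and its confidence interval.

The methods section needs one sentence saying that all sessions had brief responses with no recorded afterdischarges. My conclusions will apply to responses of that kind under medetomidine.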